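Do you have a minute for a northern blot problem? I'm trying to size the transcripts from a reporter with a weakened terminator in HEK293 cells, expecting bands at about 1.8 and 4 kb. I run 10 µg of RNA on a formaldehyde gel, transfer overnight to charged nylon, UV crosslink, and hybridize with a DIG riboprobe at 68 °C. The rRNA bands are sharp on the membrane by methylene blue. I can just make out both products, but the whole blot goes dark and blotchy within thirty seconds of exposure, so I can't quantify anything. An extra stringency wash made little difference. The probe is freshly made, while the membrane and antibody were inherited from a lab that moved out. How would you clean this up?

Dark blotches that survive stringency washing point to the detection step, and I'd suspect the inherited antibody first, then the membrane.

To separate them, take blank pieces of old and new membrane through detection without probe, each with and without antibody. Background on both only with antibody implicates the antibody or blocking, while background only on the old piece implicates the membrane.

1. Antibody aggregates cause spots, and excess darkens everything. Spin the stock for five minutes at about 10,000 g, pipette from the surface and use 1:20,000 for CDP-Star. Replace it if background persists.
2. Old or mishandled nylon binds reagents unevenly. Use fresh membrane validated for DIG, handled with forceps.
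3. Poor blocking or drying causes patches. Block for an hour in fresh, fully dissolved 1% blocking reagent. After antibody, wash three times for 15 minutes in plenty of maleic acid buffer with 0.3% Tween 20. Keep the blot wet throughout, and spread substrate evenly between plastic sheets, squeezing out the excess.

If all the blanks are clean, reduce the probe to 20 to 50 ng/mL and dilute it in prewarmed hybridization buffer before adding it.

Run a fresh blot with an RNA ladder, and include untransfected RNA, because your 1.8 kb product runs almost on top of 18S and cross-hybridization could mimic it.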